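A microscopist would naturally assume that closely related actin probes will stain the same cells. Yet in the microbe Lokiarchaeum, FastAct lights up the actin skeleton while its relative FastAct_X barely shows it, probably because they bind this unusual actin differently. A dim cell can have plenty of actin.

My other reading was on R-loops, where RNA pairs with DNA and pushes one strand aside. People count them by how much gel signal the enzyme RNase H removes. Some survive when the displaced strand folds into a quadruplex, probably because that fold is so stable. In both cases, a tool's weak response passes for scarcity.

Now for my own job.

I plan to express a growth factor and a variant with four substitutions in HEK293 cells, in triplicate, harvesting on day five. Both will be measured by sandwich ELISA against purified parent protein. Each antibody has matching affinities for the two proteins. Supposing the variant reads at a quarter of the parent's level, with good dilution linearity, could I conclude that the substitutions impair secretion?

I too would be trusting a response established on one form to count another. Whatever that second form lacks in detectability gets booked as missing material. My variant corresponds to the unusual actin or the folded R-loop, and the assembled sandwich to the probe or enzyme. If it responds weakly, I'll invent a secretion defect.

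The affinities don't rescue me, because my detector has to bind protein that is already captured. A variant can read about fourfold low despite matching affinities, possibly because capture reshapes the distant detection site. A constant error also dilutes linearly. I can't predict the size or direction for my pair.

So I couldn't conclude anything about secretion yet. Unlike the microscopist, though, I can probably keep my reagents. I'll purify a little of each protein from the same host and process, measure it by A280, and run both dilution series on one plate in culture medium. Then I'll read each harvest against its own protein, and study secretion only if the gap survives.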